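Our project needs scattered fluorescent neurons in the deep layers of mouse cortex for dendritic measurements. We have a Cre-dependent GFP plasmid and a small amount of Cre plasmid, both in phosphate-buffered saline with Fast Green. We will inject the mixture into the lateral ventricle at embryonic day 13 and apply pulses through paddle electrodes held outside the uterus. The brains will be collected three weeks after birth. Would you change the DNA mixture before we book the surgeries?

I would keep your mixture. Saline is a poor default when a pipette is placed blindly against one neuron in the mouse brain and plasmid is pulsed directly from its tip. That procedure can find cells reliably yet fail to label them unless the pipette holds potassium gluconate internal solution.

Your DNA goes into the embryonic ventricle, and external paddles drive it into the progenitors lining that space. This is ordinary in utero electroporation, for which phosphate-buffered saline is a well-established vehicle. There is no single-cell contact, so you also have no need for a resistance threshold or a spike test.

Inject until the Fast Green outlines the ventricle, place the positive paddle over the cortical region you want, and use your facility's settings for that embryonic age. Keep the embryos warm and moist, and record which ones you treated. Examine the first litter for layer position and spacing before committing the others. If the dendrites of neighbouring cells overlap, reduce the Cre plasmid while holding the reporter concentration constant.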